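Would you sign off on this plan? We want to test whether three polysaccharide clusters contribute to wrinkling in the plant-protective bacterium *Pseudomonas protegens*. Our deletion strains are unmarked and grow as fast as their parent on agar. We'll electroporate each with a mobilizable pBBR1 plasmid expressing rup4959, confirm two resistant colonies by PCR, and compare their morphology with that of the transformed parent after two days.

Slow growth can make a mutant seem smooth by delaying its development, but your matched growth rates answer that objection.

My concern is that each strain gets its own copy of the inducing construct, and you treat those copies as identical. A copy altered on entry may keep its marker and primer sites, so a difference between plasmids gets read as a difference between hosts. If both colonies of one mutant lacked cyclase activity, you would declare a dispensable cluster essential. A wrinkled parent wouldn't expose the mistake, because it comes from a separate transformation.

In *P. putida*, electroporation has been reported to rearrange this kind of rup4959 plasmid, and conjugation has not. That is a single laboratory's unexplained observation, so I can't say that it extends to *P. protegens*. It does justify an inexpensive change to triparental mating.

Mix about 0.75 mL each of recipient, *E. coli* donor and pRK600 helper, rinse, concentrate to 50 µL and leave overnight on a filter on LB agar at 30°C. Check that your recipient tolerates the counterselection and that no parent grows on the final plates. Score at least 50 exconjugants per strain, keeping every colony type. Where a mutant is smooth, sequence its whole plasmid to settle whether it is intact. Then cure the strain, reintroduce the plasmid by mating and score another 50 before going on to complementation.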